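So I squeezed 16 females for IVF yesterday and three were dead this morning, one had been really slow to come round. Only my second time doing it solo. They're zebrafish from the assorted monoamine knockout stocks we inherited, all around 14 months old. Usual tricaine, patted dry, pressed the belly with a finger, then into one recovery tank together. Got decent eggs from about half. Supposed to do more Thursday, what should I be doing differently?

Three of 16 is well above normal, and the main changes I'd make are lighter, shorter anesthesia and less pressure. The slow waker points to excess anesthesia, while overnight deaths also fit internal injury from pressing fish that weren't ready. Before Thursday, report the deaths to your vet and look up the three genotypes. If they cluster in one stock, leave it out for now. Check especially whether you have a dbh stock, since the usual tricaine dose often kills adult homozygotes. Belly bruising or a bloody vent would point to squeezing instead.

On Wednesday afternoon, pick plump, healthy females, set them up across dividers from males and skip the evening feed. Squeeze within the first hour or two after lights on. Eggs from half is reasonable at 14 months, so don't push for more, and rest yesterday's survivors for about a month.

Use fresh tricaine at about 160 mg/L, pH 7 and tank temperature, but 80 mg/L for any fish that could be a dbh homozygote. That half dose is a working value, so allow for slower induction, and if she stays responsive, let her recover unsqueezed rather than strengthening the bath. Anesthetize one fish at a time, because working solo makes it easy to leave the next one soaking. Have sperm and dishes ready, and lift her out as soon as she stops responding, with her gills still moving. Blot lightly around the vent, then stroke toward it with a damp finger. Ripe eggs come with almost no pressure, so stop after two gentle strokes. Aim for under a minute out of water.

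Recover each female in her own labeled container of clean, aerated system water, which avoids accumulating tricaine and ammonia and lets you trace problems. If her gills stall or she isn't stirring within a couple of minutes, gently pipette water through her mouth and over the gills. Check everyone again that evening.

Do just four to six on Thursday, with someone experienced watching your pressure, and stop if one bleeds or takes over five minutes to right herself. For fragile stocks, use natural matings or mutant sperm on young wild-type eggs, and start raising replacements now. Maintain any dbh stock through heterozygotes, since homozygotes sometimes die during or shortly after mating too.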